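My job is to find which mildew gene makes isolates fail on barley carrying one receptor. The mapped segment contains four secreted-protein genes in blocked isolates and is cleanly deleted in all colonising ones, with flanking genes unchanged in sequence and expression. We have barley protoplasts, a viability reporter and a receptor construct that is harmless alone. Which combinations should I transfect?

The usual fear is that an overexpressed receptor kills by itself, but ours does not.

Testing genes singly does leave out any signal they might counteract, and an inhibitor cannot show itself without one. If colonising isolates made a suppressor from this locus, masking a conserved trigger, simple pairs would miss it. But that requires them to have a gene here, and they have none. Having the segment goes with being blocked, as expected of a trigger.

I will therefore pair each of the four genes with the receptor, include receptor-only and candidate-only wells, and look for death that needs both partners.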